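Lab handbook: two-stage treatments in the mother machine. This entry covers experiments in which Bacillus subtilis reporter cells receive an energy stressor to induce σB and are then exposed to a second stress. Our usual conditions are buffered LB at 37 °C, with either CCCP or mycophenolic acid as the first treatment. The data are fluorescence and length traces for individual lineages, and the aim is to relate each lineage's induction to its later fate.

1. **Set the priming time by the compound.** Mycophenolic acid at 60 µg/ml is half-maximal after about 190 minutes and stays elevated. CCCP at 40 µM is half-maximal after about 20 minutes and declines after peaking. One shared schedule will miss one of these responses.
2. **Measure tubing delay with dye.** Switch pumps that much early, since delivery can take about 50 minutes.
3. **Grow freshly loaded cells for 10–12 hours.** Baselines require uniform exponential growth.
4. **Pilot the first stressor alone.** These timings come from one setup and can shift with dose or device. Follow mycophenolic acid every 10 minutes for ten hours or longer.
5. **Challenge induced cells.** Hit the brief CCCP peak. For mycophenolic acid, wait until (mean − baseline)/(maximum − baseline) remains above 0.9. Lacking a pilot, use the extrapolated six to eight hours and err late.
6. **Score just before the challenge.** On a flat plateau, average four to six frames to reduce noise, then subtract baseline.
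7. **Run DMSO and ΔrsbP controls, and track elongation.** Long nucleotide depletion may change survival without σB.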